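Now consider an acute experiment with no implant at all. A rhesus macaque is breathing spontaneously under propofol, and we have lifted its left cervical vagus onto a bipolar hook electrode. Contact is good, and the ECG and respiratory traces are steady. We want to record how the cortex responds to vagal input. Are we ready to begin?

An electrode can excite whatever lies across it, and in this species one apparent nerve may include the sympathetic trunk. Hooks share that problem with cuffs, however good the contact. So find the trunk under magnification and move it off the hooks, delicately opening any shared epineurium while sparing fascicles. Then stimulate for 30 seconds, since breathing takes about 15 to slow. Look for repeatable slowing beyond 20%, with little cardiac change, and establish your own current threshold. Tachycardia suggests sympathetic capture, on limited evidence, so check by repositioning and stimulating again.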